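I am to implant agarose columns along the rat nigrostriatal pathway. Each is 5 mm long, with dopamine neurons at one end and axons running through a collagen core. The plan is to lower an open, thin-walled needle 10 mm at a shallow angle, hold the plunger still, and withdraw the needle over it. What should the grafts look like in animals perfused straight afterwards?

The release seems gentle, but before I get there I will have driven an open tube through a centimetre of soft material. Such a tube tends to fill from the front. Anything already inside is trapped between what comes in and whatever stops it behind, and if it is soft, it shortens.

Here brain comes in, and the plunger is the stop. Tissue can enter a bore of only 420 µm, so I should expect that some grafts will have their cell bodies and axons squashed together before release begins. I can't say how many, as the evidence is sparse and qualitative. Loading flush with the tip won't help, since the column would still carry the load.

I'll close the tip for the descent. I need polymer tubing that just slides over the needle, heat-sealed at one end, with the seal trimmed to 0.5 mm and slit three times parallel to the tubing. In a gel phantom it must survive insertion yet open with a gentle pull. A sterile sheath then goes over each loaded needle. With the dura open, I'll lower to full depth, fix the needle, and pull the sheath up until the tip breaks through. Only then will I withdraw both over the stationary plunger.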